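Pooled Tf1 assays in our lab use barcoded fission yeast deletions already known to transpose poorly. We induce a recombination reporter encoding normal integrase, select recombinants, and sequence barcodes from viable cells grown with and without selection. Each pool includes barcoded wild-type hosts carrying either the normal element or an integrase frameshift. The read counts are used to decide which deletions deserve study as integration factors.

1. Add separately barcoded wild-type hosts carrying several integrase active-site substitutions, each verified as stable and unable to integrate. This step matters most. Inactive integrase still stimulates recombination, so the frameshift underestimates a pure integration block's signal by about a third.

2. Divide each barcode's share of selected reads by its share of unselected reads, then normalize to wild type with the normal element. This gives relative recombination, R, corrected for strain abundance.

3. Average R across the substitutions to get B. Measure it in every pool, because the expected value of about two-thirds comes from limited evidence.

4. Draw the cutoff slightly below B, using control scatter, and record R/B. A deletion that only ties the frameshift falls short, suggesting trouble before integration or in recombination itself.

5. Retest candidates individually in liquid culture and quantify Gag and integrase, because read counts cannot reveal protein loss. Set aside strains in which either protein falls at least twofold.

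6. Label the rest as possible late-step factors, since passing does not demonstrate direct involvement in integration.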